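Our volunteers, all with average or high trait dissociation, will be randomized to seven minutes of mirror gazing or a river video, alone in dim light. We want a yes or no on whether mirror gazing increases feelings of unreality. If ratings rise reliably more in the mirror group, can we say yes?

Best answer: Your control is an experience with effects of its own, and those get deducted from the treatment's. Solvents that calm an infection make the drugs dissolved in them look less useful in just this way.

That misleads when a shrunken gap is taken as no effect, or as the full effect. Nature videos watched under your conditions do raise depersonalization/derealization, and factual reading would appear the better control for estimating size.

But you are supposing a positive result and asking only about its existence. The video's contribution narrows the gap, so it cannot have created your finding. Keep the design, compare the changes, and say yes: mirror gazing increases unreality, even relative to the video.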